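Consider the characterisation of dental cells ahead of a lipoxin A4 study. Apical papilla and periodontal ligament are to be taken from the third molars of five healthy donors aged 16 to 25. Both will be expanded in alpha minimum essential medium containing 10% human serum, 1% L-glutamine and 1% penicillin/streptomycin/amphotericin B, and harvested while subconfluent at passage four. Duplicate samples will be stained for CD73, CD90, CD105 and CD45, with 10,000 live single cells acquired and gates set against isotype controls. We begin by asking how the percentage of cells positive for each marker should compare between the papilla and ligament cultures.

Flow cytometry scores a cell as positive when its fluorescence exceeds the gate, so the percentage tells us how many cells carry a marker, with little regard to how much each carries. CD73, CD90 and CD105 are expressed by cultured mesenchymal stromal cells from many tissues, whereas CD45 marks leukocytes. Papilla and ligament both yield adherent stromal cells, which take over the flask while blood cells are washed away or diluted out.

We might wonder whether four passages could age the cells enough to alter the comparison. For that to happen, a sizeable fraction from one tissue would have to lose a marker so thoroughly that it fell below the gate. Passage four is early for cells from healthy young donors, however, and both tissues are grown in the same medium and harvested subconfluent at the same passage. These markers also tend to persist well beyond this stage, even when the capacity to differentiate begins to decline. Time in culture should therefore make no appreciable difference here.

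The two cultures should look essentially alike. We expect roughly 95% or more of the cells in each to be positive for CD73, CD90 and CD105, and roughly 2% or fewer to be positive for CD45. Individual donors may differ by a few percentage points, most often for CD105, with no consistent separation between papilla and ligament.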